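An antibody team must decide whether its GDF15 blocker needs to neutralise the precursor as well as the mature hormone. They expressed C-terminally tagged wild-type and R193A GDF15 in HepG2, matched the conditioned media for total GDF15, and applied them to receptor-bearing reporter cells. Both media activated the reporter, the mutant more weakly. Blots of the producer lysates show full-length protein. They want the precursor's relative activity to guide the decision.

Start with what the medium contains. Let f be the processed fraction and r the precursor's activity relative to mature protein. For an approximately linear, additive response, activity relative to pure mature protein is A = f + (1 − f)r.

Reading A as r assumes that f is zero. Yet an inactive precursor gives A = f, so cleavage alone could explain the signal.

The mutation cannot guarantee zero, because f depends on the host's proteases. R193A resists processing in SW480 but yields mature-sized protein in Caco-2, possibly through an untested motif at residues 209–212. HepG2 therefore needs its own measurement, and lysates can conceal processing.

Blot reduced medium for the tag, comparing empty vector, wild type and mutant in HepG2 and SW480. Include medium recovered from the reporter cells. With mature signal M at 12–15 kDa and precursor signal P at 35–40 kDa, f = M/(M + P).

Only when f is negligible beside A does A approximate r. Otherwise, change the host or construct before specifying the antibody. Subtraction is unreliable because an alternatively cut product has unknown potency.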